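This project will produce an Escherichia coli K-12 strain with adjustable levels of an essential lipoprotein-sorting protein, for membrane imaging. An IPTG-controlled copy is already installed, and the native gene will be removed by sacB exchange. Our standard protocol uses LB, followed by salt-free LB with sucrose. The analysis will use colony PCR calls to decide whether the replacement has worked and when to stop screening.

Colony genotypes reveal only the cells that survived construction. Dilute media may exclude envelope mutants that would grow there once established, which is the suspected reason Caulobacter OpgH depletion strains need building in M2G with inducer.

Whether this applies to our target is unknown. We will therefore run the standard protocol alongside one using M9 glycerol at every stage, with IPTG in both, and genotype about 24 resolved colonies each. If neither yields a deletion, we will reassess media and complementation first, because further screening cannot find cells that died.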